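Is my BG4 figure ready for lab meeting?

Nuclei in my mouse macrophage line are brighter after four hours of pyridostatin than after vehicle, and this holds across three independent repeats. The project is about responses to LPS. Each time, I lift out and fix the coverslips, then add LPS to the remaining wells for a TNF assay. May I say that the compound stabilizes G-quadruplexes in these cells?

A rushed verdict might reject your figure because the project involves LPS, but that would discard a valid result. LPS can abolish the BG4 rise when cells receive it before or with pyridostatin. Yours were fixed before any was added, so the ordinary interpretation stands. Plot treated mean nuclear intensity divided by vehicle mean for each repeat. With all three above one, you can say the data support stabilization at that dose. Just avoid claiming that these images show what happens after stimulation or explain any TNF change.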